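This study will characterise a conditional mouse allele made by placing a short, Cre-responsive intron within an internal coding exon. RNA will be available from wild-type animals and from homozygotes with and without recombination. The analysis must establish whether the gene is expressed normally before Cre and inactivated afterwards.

The customary first choice is one qPCR assay somewhere downstream. That can overstate intact mRNA, because the inserted donor may join the next native exon and discard the host exon's downstream portion, B. An affected allele can lose B from some transcripts before Cre and from virtually all after it. Findings differ between laboratories and prevalence is unknown, so this allele will be tested directly.

1. The primary endpoint will be the junction of B with the following exon. It and a distant junction will each be reported as 100 × 2^(−ΔΔCt) percent of wild type. A lower B value will support skipping.
2. RT-PCR will run from the preceding exon to several later exons, and all bands will be sequenced, however faint.
3. The insertion site will be accepted only if B's length is not divisible by three and its omission creates an early stop.
4. Distant signal remaining after Cre will be considered compatible with a null if B is absent and the frame shifts. Protein loss will be checked where possible.

Phenotyping will include wild-type and Cre-negative groups.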